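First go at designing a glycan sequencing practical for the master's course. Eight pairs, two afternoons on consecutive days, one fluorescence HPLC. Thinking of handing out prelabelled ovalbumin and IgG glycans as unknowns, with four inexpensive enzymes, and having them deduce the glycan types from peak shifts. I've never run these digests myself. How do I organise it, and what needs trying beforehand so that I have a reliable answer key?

I'd set up digests on the first afternoon, incubate overnight, and interpret on the second, mostly using traces you've recorded beforehand. HPLC time is the bottleneck: at 30 to 60 minutes per injection, you'll only manage a few live runs.

Use sialidase, beta-galactosidase, beta-N-acetylglucosaminidase and jack bean alpha-mannosidase. Give each pair one unknown and five tubes:

- The first is a control without enzyme.
- Sialidase alone shifts IgG's small, late peaks.
- Sialidase plus galactosidase collapses IgG largely into G0F.
- Those two plus glucosaminidase take IgG mainly to its fucosylated core and trim ovalbumin's hybrid and complex glycans.
- Mannosidase alone shifts ovalbumin's oligomannose and hybrid peaks, leaving IgG essentially unchanged.

Start with 10 µL reactions containing a few picomoles of 2-AB glycans and the supplier's recommended enzyme amounts, at pH 5 to 5.5 and 37 °C for about 18 hours. On day two, students remove enzymes with 10 kDa spin filters and adjust to about 70% acetonitrile for amide HILIC. Run a few live, then queue the rest and share them afterwards.

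Pilot everything about a month ahead, with the same lots the class will use:

- Run all ten sample and treatment combinations twice, with a dextran ladder and enzyme blanks. These become your key and backup data.
- Check completion by adding fresh enzyme and incubating longer. Mannosidase is often slow and benefits from zinc, while bisecting GlcNAc can resist glucosaminidase.
- Confirm that your galactosidase cleaves beta-1,4 linkages.
- Read each certificate for side activities, since trace glucosaminidase in a tissue-purified enzyme may remove terminal GlcNAc overnight. If IgG's G0F loses GlcNAc without added glucosaminidase, shorten the digest or use a recombinant enzyme.
- Have a colleague follow the handout to test timings. Supply master mixes so nobody pipettes under 2 µL, and use a heated lid against evaporation.

Build the key from measured glucose units and shifts, checked against published profiles. Expect roughly 0.8 to 0.9 GU per galactose or mannose and 0.5 per GlcNAc. Mark ovalbumin by glycan class, since many of its peaks overlap, and tell students that these four enzymes cannot prove core fucosylation.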